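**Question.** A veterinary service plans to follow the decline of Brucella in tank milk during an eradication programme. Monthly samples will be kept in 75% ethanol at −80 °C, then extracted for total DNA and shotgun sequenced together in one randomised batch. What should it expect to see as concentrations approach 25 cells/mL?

**Model answer.** Run-to-run drift is the standard worry in a time series, but a single randomised batch removes it.

More important is the use of a catch-all method on material that looks too damaged for a selective one. The feature a method needs often withstands processing, so such caution can discard good information. Tissue stained through its biotin tags, for instance, can still serve for protein capture, probably because hot detergent frees the tags.

Here ethanol seems to forbid digesting host DNA, lest bacterial DNA go with it. But with cow sequences typically taking over 95% of reads, the service should expect Brucella to sink into background while still present, suggesting clearance too early.

This storage does not preclude selective host lysis. With HostZERO, that concentration can give tens of target reads per million, although the tolerance is unexplained and may be partial. The service should pellet 4 mL at 16,000 × g, resuspend in 200 µL PBS, and deplete before bead beating. Kit blanks are needed because reagent Pseudomonadaceae can resemble a change in flora. It should first process milk spiked before preservation both ways, adopting depletion if the target's share rises and clearly exceeds that in unspiked milk.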